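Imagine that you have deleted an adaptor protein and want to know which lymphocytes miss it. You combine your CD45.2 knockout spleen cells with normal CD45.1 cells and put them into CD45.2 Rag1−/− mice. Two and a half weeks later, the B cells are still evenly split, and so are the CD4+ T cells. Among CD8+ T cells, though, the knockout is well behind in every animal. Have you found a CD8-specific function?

You cannot tell yet. Perfectly normal CD45.2 CD8+ cells can lose this contest two- to tenfold, mouse after mouse, while the other lineages tie. That observation comes from one laboratory, so check it in yours. Give a parallel group wild-type littermate cells plus the same competitors, keeping hosts, sex, dose and timing alike. For each mouse, take log2 of the CD8+ CD45.2/CD45.1 ratio at harvest over that at input. Then subtract the control average from the knockout average. That difference, with its confidence interval, is your evidence about the adaptor.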